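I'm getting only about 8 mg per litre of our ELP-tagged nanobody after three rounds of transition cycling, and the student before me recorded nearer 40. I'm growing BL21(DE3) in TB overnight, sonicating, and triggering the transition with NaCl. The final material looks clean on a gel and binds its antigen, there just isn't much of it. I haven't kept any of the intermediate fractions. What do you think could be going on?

My best bet is that you're leaving protein in the hot supernatants, since dilute ELP needs more heat or salt to transition. Next prep, keep every fraction and run equivalent volumes on a gel, including whole cells.

1. If it's in the hot supernatant, use less lysis buffer, raise NaCl towards 2 to 3 M, and prewarm the rotor to 37°C.
2. If it's in the cold spin pellets, redissolve longer in ice-cold, low-salt buffer.
3. If it's in the lysis debris, sonicate thoroughly and chill before clarifying. If it stays insoluble, express at 18 to 20°C or try SHuffle cells.
4. If whole cells show little, retransform and compare induction conditions with your predecessor's.

Also check how they measured 40 mg, since leftover nucleic acid inflates A280.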